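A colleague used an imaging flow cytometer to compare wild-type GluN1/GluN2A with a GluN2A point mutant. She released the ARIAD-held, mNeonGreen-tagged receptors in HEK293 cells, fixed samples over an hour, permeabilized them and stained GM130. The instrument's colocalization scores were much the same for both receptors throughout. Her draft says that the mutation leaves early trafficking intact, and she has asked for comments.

That conclusion does not yet follow. Normal GluN1/GluN2A can travel to the membrane without measurable Golgi accumulation, so a trapped mutant could earn the same score on any instrument.

She should stain the extracellular mNeonGreen on unpermeabilized cells after 60 minutes with and without ligand. The quantity to compare is background-corrected antibody fluorescence over native mNeonGreen, expressed against released wild type.

Because other groups report mixed results, she should also confirm that her wild type gains surface label without Golgi enrichment, and that the cytometer detects GluN1/GluN3A in the Golgi at 30 minutes.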